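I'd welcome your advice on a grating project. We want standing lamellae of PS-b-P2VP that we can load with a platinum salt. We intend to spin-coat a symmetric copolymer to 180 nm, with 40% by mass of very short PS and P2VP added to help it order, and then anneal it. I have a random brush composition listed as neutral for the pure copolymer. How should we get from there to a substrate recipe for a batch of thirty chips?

A listed neutral composition comes from seeing where domains stand upright in a particular neat polymer, coated and annealed in a particular way. It may not transfer to your blend. In thick electrosprayed PS-b-PMMA rich in very short homopolymer, cylinders lie flat on a brush expected to stand them up, while lamellae made from the same copolymer can stand or be mixed. Blending has not been established as the cause. With your different chemistry, spin coating and naturally lamellar copolymer, a wrong prediction is simply a risk to check.

Start with the listed brush on a few chips. Apply the exact blend at 180 nm and use the anneal you intend for the batch. Collect grazing-incidence X-ray scattering, then examine the top and a cleaved edge by SEM. Give the edge most attention, because surface stripes can conceal differently oriented material underneath.

If the lamellae are flat or mixed, try brushes on either side of the listed composition, and revisit the anneal if none works. Prepare the thirty chips once a recipe gives standing lamellae through all 180 nm.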